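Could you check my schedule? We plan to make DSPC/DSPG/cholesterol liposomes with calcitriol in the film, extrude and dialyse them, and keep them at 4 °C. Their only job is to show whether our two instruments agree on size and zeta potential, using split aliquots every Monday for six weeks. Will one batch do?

You are purifying a carrier after adding its cargo, and anything weakly held can leave at that stage. With calcitriol, cholesterol-containing DSPC liposomes of either charge keep only about 2%, against 60% for DOPC, probably because saturated chains pack too closely to admit it.

That loss misleads only when a conclusion depends on how much drug is present. Yours depends on two instruments seeing the same particles, which split aliquots ensure whatever those particles contain. Size and charge also hold for about three months at 4 °C, twice as long as you need. Make one DSPC batch, refrigerate it, and run your Monday comparisons as planned.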